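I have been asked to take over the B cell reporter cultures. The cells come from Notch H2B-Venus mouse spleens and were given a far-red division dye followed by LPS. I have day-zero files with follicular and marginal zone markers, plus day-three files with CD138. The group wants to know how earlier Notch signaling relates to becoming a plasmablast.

The natural first move is to multiply Venus by 2^n after n divisions and call that the original signal. But that requires starting brightness to reflect signaling and the protein to persist equally in every cell state. I cannot assume either.

My key plot will hold division number fixed and show the Venus-low fraction across CD138 bins. I expect it to rise, which division count cannot explain.

I also need the day-zero histograms. About half of marginal zone cells should be dim, despite high Hes1, and those appear more prepared to differentiate. I will gate at the valley and record the dim percentage and bright median separately. Before calling anything unsignaled, I will check Hes1 or Dtx1 in both fractions, remembering that other pathways affect them.

These mixed cultures cannot distinguish dim ancestry from faster reporter loss. For that, I will grow sorted bright and dim founders apart and compare background-subtracted Venus with its starting value divided by 2^n, wherever that prediction exceeds background. The evidence is correlative and from one line, so I must measure the size here.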